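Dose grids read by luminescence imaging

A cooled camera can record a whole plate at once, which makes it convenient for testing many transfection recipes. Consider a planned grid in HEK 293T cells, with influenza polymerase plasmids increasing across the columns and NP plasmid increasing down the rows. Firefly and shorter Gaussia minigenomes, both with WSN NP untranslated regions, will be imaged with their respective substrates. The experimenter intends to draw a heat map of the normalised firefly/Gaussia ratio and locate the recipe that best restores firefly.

Map the raw firefly signal from co-transfected wells first, and select the recipe from that map. A ratio map discards overall brightness, whether the photons are counted by a camera or a luminometer.

This matters because the directions across the grid have different effects. Moving down the first column adds only NP and changes neither signal. Moving along the first row adds only polymerase, which lowers raw expression, especially firefly, while bringing the normalised ratio towards balance. Moving along the diagonal raises polymerase and NP together, which increases firefly and improves the ratio roughly tenfold, without necessarily giving full recovery. A ratio map therefore shows improvement along both the first row and the diagonal, although firefly is falling along one and rising along the other.

To build the grid in 96-well plates, place 50 ng each of PB1, PB2, PA and NP at the starting corner, and use 50 ng of each reporter. Apply the same fold increases on both axes so that the diagonal keeps the four support plasmids in proportion. Bring every well to one total DNA mass with pUC18. Each recipe needs firefly-only, Gaussia-only and two-reporter transfections, with four replicates of each.

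Image at 24 hours, keeping acquisition settings constant for each luciferase and avoiding saturated pixels. Subtract background and average the replicates. Draw four maps, one for each reporter alone and one for each reporter in company, expressing every value relative to the starting corner. Then make the ratio map by dividing the two-reporter firefly/Gaussia ratio by the corresponding single-reporter ratio.

Mark a square as rescued only where a higher ratio coincides with higher co-transfected firefly. Expect such squares along the diagonal, and carry forward the one with the brightest firefly in its two-reporter wells.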